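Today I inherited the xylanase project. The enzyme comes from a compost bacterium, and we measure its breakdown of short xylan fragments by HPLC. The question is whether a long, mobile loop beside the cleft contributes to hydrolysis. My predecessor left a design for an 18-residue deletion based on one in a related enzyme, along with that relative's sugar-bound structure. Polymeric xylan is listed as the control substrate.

This design removes the loop's edges along with its middle. If one edge residue positions a sugar, I could blame eighteen residues for the work of one. Retained activity on polymer would not resolve that, because a longer chain may make enough other contacts to compensate.

I will map both endpoints on the sugar-bound structure, looking for nearby stacking aromatics and hydrogen-bonding side chains. Then I will order an interior deletion that keeps them all, the inherited deletion, that deletion with only the suspect residue put back, and an alanine replacement of each suspect in the complete enzyme. Without a clear suspect, I will move each boundary inward separately.

For each protein and wild type, I will cover a thousandfold concentration range and read off the amount giving equal conversion by HPLC. An impaired point mutant alongside an active add-back and interior deletion means the hinge matters and the body is dispensable for these fragments. If sparing the edges still leaves a folded enzyme impaired, I will pursue the body's conserved residues in combination.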